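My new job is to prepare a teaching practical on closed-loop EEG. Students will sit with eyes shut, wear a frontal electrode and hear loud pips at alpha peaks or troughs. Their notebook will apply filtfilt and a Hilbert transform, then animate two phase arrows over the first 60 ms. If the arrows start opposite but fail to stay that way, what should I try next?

Each frame of that animation is calculated partly from later data. A calculation like that lets an approaching event show up early, and when the same event approaches in two sets of trials, they come to resemble each other prematurely.

Here filtfilt reaches about 200 ms forward, and both arrows have an auditory response ahead of them. They will tend to close up. I could waste days retuning the trigger, or the class could leave believing that phase targeting doesn't work.

Under these conditions, a zero-phase display can narrow from 180° to around 40° by 60 ms, although causal estimates stay near 170°. The later response is probably bleeding into earlier frames. A correct first frame doesn't exclude this, and a collapsed last frame doesn't convict the trigger.

So I'll change the notebook first. Each frame will use the endpoint-corrected Hilbert transform on raw data ending at that frame, with a causal band of 7.5–12.5 Hz for a student with 10 Hz alpha. I'll show both animations together, explain that the causal arrows mostly carry prestimulus information, and have students score targeting at onset.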